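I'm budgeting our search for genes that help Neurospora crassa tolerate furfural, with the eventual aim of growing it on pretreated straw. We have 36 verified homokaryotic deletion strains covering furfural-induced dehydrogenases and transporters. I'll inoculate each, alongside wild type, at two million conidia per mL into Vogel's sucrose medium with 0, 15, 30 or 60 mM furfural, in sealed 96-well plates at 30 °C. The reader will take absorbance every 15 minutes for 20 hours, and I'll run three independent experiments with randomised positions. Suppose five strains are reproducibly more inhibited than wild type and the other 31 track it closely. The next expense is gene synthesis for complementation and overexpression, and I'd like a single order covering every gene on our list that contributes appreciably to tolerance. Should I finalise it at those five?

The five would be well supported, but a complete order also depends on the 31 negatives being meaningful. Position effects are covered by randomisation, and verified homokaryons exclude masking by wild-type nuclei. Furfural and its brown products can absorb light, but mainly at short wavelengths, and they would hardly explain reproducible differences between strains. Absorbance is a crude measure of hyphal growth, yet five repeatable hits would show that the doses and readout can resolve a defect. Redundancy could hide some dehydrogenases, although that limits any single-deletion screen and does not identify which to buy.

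Is tolerance in a well the same trait as tolerance on a surface? Every result so far comes from submerged conidia, while growth on straw will involve a spreading mycelium. That is a difference worth noticing, although the stated facts give no warning that it would change which strains look sensitive.

Only trying both formats has shown that it can. Some Neurospora deletions that are indistinguishable from wild type by liquid absorbance are markedly inhibited on agar at around 60 mM furfural. Early absorbance may reflect germination more than sustained hyphal extension, but that explanation is only suspected, and how often screens miss genes this way is unknown. The strains are already in hand, so checking costs about a week per round, against the risk of a second synthesis order.

The order should not be finalised yet. Keep the five, and grow the other 31 beside wild type on agar containing 0, 30 or 60 mM furfural, using equal inocula and three independent replicates. Allow several days, since even wild type may be slow to start at the highest dose. Divide each strain's treated extension rate by its untreated rate, and add any gene whose ratio falls reproducibly below the wild-type range. Then place one order, leaving out only the genes whose deletions look normal in both formats.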